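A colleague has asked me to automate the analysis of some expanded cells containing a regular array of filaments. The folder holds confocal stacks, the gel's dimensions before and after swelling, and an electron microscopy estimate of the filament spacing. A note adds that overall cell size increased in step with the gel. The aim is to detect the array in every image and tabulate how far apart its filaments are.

What do I actually know about the period in these images? Native centre-to-centre spacing times gel factor gives me only a guess. One structure can expand differently from the cell around it, and trypanosome corsets exceed that guess by nearly a third while the usual checks look fine. A narrow detector could therefore return noise and overlook the array.

My first job is to survey periods from 0.8 to 2 times the guess. I need roughly ten regions lying flat by the coverslip, each averaged over just the array's depth. Unresolved bundles are no use for this. From each two-dimensional Fourier spectrum, I will read the strongest band perpendicular to the filaments and convert its edges to periods. I will trust it if its inverse transform restores the filaments and the leftover image largely loses them.

The mean and spread of those bands will define the detector's window, and a new protocol will mean a new survey. My table needs columns for measured period, period over native spacing, and gel factor. I won't present distances divided by the gel factor as native dimensions.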